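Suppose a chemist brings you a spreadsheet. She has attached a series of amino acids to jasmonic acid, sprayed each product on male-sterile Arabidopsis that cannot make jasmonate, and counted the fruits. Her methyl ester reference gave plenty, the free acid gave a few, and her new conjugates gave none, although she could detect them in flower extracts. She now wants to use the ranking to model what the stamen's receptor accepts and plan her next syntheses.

Each of those counts comes from two events. A compound has to reach the anthers while the bud is still closed, and then it, or something made from it, has to trigger signaling. A zero doesn't tell you which event failed. Nor does grinding up flowers, which erases where the compound was.

Her model would say that the receptor rejects amino acid conjugates. Yet its natural ligand, JA-Ile, is one! Spray JA-Ile and you should also expect next to no fruit. Her ranking may largely reflect access, with the volatile ester getting in best. That is an inference from limited work, so have her check.

She should compare vehicle, 440 micromolar methyl jasmonate kept apart, and 500 micromolar JA-Ile, spraying at least six plants apiece daily for two weeks. If JA-Ile fails, her zeros stay out of the model. She can then seek a route by which it reliably rescues, perhaps inside the bud, and repeat the series identically. For a question about the receptor, though, I would try COI1–JAZ binding directly, using several JAZ proteins.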